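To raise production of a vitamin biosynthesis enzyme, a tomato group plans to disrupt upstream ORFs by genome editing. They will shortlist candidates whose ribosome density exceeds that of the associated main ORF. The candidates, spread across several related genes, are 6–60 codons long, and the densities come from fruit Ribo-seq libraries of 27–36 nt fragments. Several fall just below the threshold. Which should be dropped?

Keep the borderline candidates for now. This window misses vacant-A-site footprints of about 21–25 nt. With long-footprint fraction L, observed density = total density × L. Dividing the regions and ignoring disomes gives:

True ratio = observed ratio × L(main) ÷ L(uORF).

Short footprints can cluster near starts, so the shortest candidates probably have lower L and could wrongly miss the threshold. The shift may be slight, and evidence across labs is mixed. Sequence 20–38 nt fragments, measure both fractions for each candidate, and then apply the cutoff.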